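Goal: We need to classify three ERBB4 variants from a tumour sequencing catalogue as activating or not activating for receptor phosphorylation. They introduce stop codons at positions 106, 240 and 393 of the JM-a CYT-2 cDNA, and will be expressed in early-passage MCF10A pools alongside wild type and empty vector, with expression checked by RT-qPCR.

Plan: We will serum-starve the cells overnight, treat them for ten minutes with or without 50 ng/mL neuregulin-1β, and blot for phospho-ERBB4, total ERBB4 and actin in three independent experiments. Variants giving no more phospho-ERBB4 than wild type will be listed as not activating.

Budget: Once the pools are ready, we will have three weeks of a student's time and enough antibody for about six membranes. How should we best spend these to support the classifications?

All three stops fall in the extracellular part of ERBB4. The membrane-spanning segment begins at around residue 650, and the kinase domain and phosphorylated tail come after it. Even our longest product would have just 392 residues, so none would have a membrane anchor, a kinase or the tyrosines that our phospho-antibody recognises.

That largely fixes the blot's result in advance. We should expect the variant lanes to resemble empty vector, with or without neuregulin. If our total ERBB4 antibody binds the tail, it will miss the fragments too, and a correctly made fragment will look just like failed expression. RT-qPCR would only tell us that the RNA is there.

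Any phospho-band we did see would need another explanation. MCF10A cells have little ERBB4 of their own, but neuregulin activates their ERBB2 and ERBB3, which run at a similar size and could cross-react. Stop codon readthrough might yield a trace of full-length receptor, but that is very unlikely to exceed wild type. Restarting translation downstream would generally lose the signal peptide, making it an unlikely route to a working receptor. A secreted fragment might conceivably affect other receptors, for instance by binding ligand, but that is a separate question and would more plausibly dampen signalling.

Nor does using cDNA conceal a likely activating effect. In the tumour, stops this early would be expected to trigger nonsense-mediated decay, lowering expression further. They also lie well upstream of the alternative juxtamembrane and cytoplasmic segments, so choosing another of the usual isoforms would not rescue them. Three replicate experiments would therefore add almost nothing to what the positions already tell us.

We can be very confident in listing all three as not activating, stating that this is inferred from truncation before the transmembrane and kinase domains. We should spend an hour confirming that the catalogue entries are true stops at those positions in our reference transcript, then skip the pools and blots and keep the student's time and antibody for variants that retain the kinase.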